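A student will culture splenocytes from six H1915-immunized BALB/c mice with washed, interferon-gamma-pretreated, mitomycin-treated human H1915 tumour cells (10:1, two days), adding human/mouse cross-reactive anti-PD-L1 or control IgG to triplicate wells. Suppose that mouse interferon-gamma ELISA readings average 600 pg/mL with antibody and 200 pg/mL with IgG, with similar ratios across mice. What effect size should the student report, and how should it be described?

The ratio is 600/200, or threefold, and the absolute difference is 400 pg/mL. The mouse is the experimental unit, so triplicates should be averaged and the six paired log ratios used to calculate a geometric mean and confidence interval. Carryover of the human interferon-gamma used for pretreatment should not register after washing and in a mouse-specific ELISA.

Could the increase simply be non-specific activation? Both arms share the same cells and culture conditions, and control IgG accounts for adding antibody. PD-L1 blockade also releases a brake on T cells already receiving a receptor signal, so it is unlikely to start a substantial response by itself in two days. Immunized splenocytes meeting the same human cells have ample antigen to supply that signal. Which antigens they recognise is a separate question that does not alter this comparison.

The student should report that anti-PD-L1 increased interferon-gamma secretion about threefold over control IgG (600 versus 200 pg/mL, a 200% increase) in immunized splenocytes cultured with H1915 cells, consistently across six mice.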